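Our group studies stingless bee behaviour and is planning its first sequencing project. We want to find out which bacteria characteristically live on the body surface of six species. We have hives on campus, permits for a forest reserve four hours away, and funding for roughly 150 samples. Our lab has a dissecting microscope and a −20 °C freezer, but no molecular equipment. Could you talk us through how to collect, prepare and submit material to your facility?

Send us whole frozen bees for surface washing, extraction and 16S amplicon sequencing, so you need no molecular equipment. Colonies are your replicates, so I would sample five per species at each site, with two pools each. That makes 120 samples, leaving 30 for controls, nest material and a pilot.

- Pilot first with pools of five and ten bees from your smallest and largest species, because surfaces yield little DNA.
- Catch departing foragers directly into sterile tubes, changing gloves between colonies. They carry less pollen than returning bees.
- Chill immediately and freeze dry at −20 °C, which is fine for several weeks. Avoid ethanol, which washes bacteria off, and squeezing, which releases gut contents.
- At the reserve, use dry ice or a portable freezer, and open an empty tube each session as a blank.
- Record species, colony, site, date and collector, and keep separate identification vouchers.
- Ship on dry ice early in the week with your sample sheet, after agreeing a date and checking that your permits cover transfer and genetic analysis.

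Request extraction blanks, a mock community and a few dissected guts, which help distinguish surface residents from faecal contamination. If wild nests are scarce, prioritise more campus colonies over more bees per hive, since characteristic bacteria are those that recur across colonies.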